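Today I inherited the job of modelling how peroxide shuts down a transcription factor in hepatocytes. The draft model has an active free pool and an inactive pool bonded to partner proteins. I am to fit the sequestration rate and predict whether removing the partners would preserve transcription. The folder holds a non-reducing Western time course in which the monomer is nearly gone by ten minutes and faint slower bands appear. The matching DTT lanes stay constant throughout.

Fitting the rate to monomer disappearance could greatly exaggerate sequestration, and my model would then promise a rescue that removing the partners might never deliver. Most of the factor could still be monomeric, reversibly modified so that the antibody misses it. The faintness of the upper bands makes me suspicious. The steady DTT lanes show that the protein survives, but reduction would restore both hidden and complexed protein. Ratios within the non-reducing lanes would be biased too.

I need pool sizes from samples separated first and reduced afterwards, so diagonal gels come before any fitting.

1. I will repeat key time points and an untreated control, blocking with 100 mM N-ethylmaleimide (NEM) for five minutes before lysis.
2. I will mix in ladder to mark the diagonal and run duplicate non-reducing lanes slowly. Blotting one directly gives the fractional monomer loss, L.
3. I will excise its twin and reduce it, starting at 500 mM DTT and 65 °C for 15 minutes. I must titrate to a plateau, or monomer could stay hidden.
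4. I will lay the strip across a second gel, overlay reducing buffer, run and blot.
5. Using unsaturated signals on one scale, I will measure the diagonal monomer spot, D, and sum the spots at that height from larger species, C.

The sequestered pool should be fitted to C/(C + D). The remainder, L − C/(C + D), roughly estimates hidden monomer if untreated protein was all detectable monomer. For controls, I need unchanged reduced totals, peroxiredoxin 1 dimer falling below the diagonal, and reduced samples with and without NEM to test antibody binding.

Masking is an inference from qualitative work on one protein, so mine may behave differently. Large complexes may also enter poorly, so I will fit a range of rates. If hidden monomer is substantial, the model needs a third pool, whose activity must be measured before I predict any rescue.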